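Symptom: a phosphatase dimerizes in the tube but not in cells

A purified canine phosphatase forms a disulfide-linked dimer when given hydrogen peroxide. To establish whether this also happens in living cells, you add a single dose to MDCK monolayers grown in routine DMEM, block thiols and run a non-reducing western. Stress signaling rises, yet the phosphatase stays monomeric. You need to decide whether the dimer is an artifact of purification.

The usual first move is more peroxide, perhaps in buffer. Neither change addresses how the cells were fed. DMEM often contains 25 mM glucose, which may equip cells to undo disulfides before they accumulate, even during buffer exposure.

Instead, use 5.6 mM glucose for both prior growth and treatment, exploring adaptation from overnight to several days. Blot these cultures beside 25 mM cultures, each with and without peroxide, and confirm that any dimer is reducible. The precedent is limited to overexpressed p53 in HEK293T cells, but make this comparison before dismissing your dimer.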